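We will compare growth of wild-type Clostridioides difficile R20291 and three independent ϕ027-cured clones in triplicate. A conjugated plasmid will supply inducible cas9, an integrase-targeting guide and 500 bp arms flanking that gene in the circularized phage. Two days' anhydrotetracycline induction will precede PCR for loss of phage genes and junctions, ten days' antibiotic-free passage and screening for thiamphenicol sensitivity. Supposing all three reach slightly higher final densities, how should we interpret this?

Let's ask whether we could get this result if the prophage had no effect on growth. Final optical density measures scattered light, so it responds to cell shape, sporulation and autolysis as well as cell number. A slight rise needs only a slight change in one of those, and viable and spore counts would help tell us which.

Next we ask what else separates our clones from wild type. They have been through conjugation, selection, induction and ten days of passage. That allows many tens of generations of selection for doing well in our medium, easily enough to matter for a small difference. All three share that history, so their agreement does not exclude it.

Then we look at what we actually built. Our arms flank the integrase in the circular phage, so they do not template a clean join between the chromosomal flanks. We may recover cells that excised the phage naturally, but Cas9 also cuts the integrated copy, and we select any survivor that loses the target. That includes cells with neighbouring DNA deleted or part of the plasmid recombined in. Missing phage and junction bands would look the same in those cells, and thiamphenicol sensitivity shows only that the functional marker has gone. With lethal cutting and no template for the intended repair, this is a serious possibility, and the same construct could produce it repeatedly.

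We should therefore report slightly higher density in the cured derivatives, without yet attributing it to a cost of carrying ϕ027. We need to sequence across the empty attachment site and sequence the genomes against the parent, looking for plasmid remnants, flanking deletions and passage mutations. We also need a lysogen taken through the same steps with a non-targeting guide. If clean deletants still exceed that control, and restoring the prophage removes the difference, we can credit prophage loss.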